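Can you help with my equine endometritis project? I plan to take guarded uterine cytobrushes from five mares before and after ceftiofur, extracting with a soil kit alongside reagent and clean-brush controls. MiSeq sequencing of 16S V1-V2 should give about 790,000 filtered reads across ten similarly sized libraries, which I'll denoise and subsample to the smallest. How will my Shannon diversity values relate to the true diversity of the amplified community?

Ten similarly sized libraries give you roughly 79,000 reads each, so you should retain tens of thousands after denoising and subsampling. Could that miss enough rare bacteria to pull Shannon down? At 50,000 reads, a variant making up 0.01% of the amplicons is expected about five times, so what you lose is mostly rarer than that. Shannon weights each variant by its abundance, and one at 0.001% contributes only about 0.0001 in natural-log units. Even a hundred of those missed together would cost roughly 0.01, against values that typically run to a few units.

It would take thousands of undetected variants carrying a substantial share of the reads to matter, which is implausible for a low-biomass uterine sample. Equal subsampling also puts the samples from before and after ceftiofur on the same footing.

Your Shannon values should closely match the true diversity of the amplified community, with a negligible downward bias, and sequencing depth will not distort the treatment comparison.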